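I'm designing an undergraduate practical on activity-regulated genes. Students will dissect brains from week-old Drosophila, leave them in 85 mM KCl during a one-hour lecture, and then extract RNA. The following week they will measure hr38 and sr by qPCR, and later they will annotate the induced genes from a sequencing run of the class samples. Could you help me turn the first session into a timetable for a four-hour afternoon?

Give the incubation 90 minutes. After one hour in KCl, hr38 and sr are up only about twofold, and your students would mostly be annotating stress genes. The extra half hour gives nearly three times as many induced genes, with larger changes.

1. Use the first hour to dissect 8–10 intact brains per condition in saline, pooling across students. Harvest one set immediately.
2. Move a second set into saline made with 85 mM KCl and 28 mM NaCl in place of the usual 5 and 108 mM. Keep a third in normal saline, so the class can distinguish potassium effects from incubation effects.
3. Fill the next 90 minutes with your lecture and a discussion of controls.
4. Lyse both incubated sets, and use the remaining time for RNA extraction.

Write the handout to predict modest marker induction. Even at 90 minutes, hr38 and sr respond less than they do to optogenetic or thermogenetic firing in living flies, and the gene list is largely different. For a 1:00 start, add KCl at 2:00 and harvest at 3:30.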